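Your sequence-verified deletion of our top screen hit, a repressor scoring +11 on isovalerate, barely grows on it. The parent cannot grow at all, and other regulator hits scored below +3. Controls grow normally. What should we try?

I would try a double deletion with one of the weaker hits, since a second repressor may be holding off another part of the pathway. A score of +11 shows enrichment relative to a pool that mostly cannot grow, so it need not mean the knockout grows well alone. Each mutant carries one insertion, so a necessary partner can score low.

List regulators with fitness above 1 and t above 4. Favor those that score strongly on related substrates, such as isobutyrate or 2-methylbutyrate, but not on the control, or that sit beside relevant catabolic genes with negative scores. Build the best candidate's single and the double together, since the single may do nothing. The pairing may not help, so compare both with your deletion and the parent on isovalerate and related acids.

Also look at the top hit's individual barcodes. A few dominant, inconsistent winners suggest secondary mutations. Enrichment in just one orientation or region suggests the transposon is driving a neighboring gene, which you can mimic by inserting a promoter. Uniform enrichment fits slow growth, cross-feeding or different culture conditions, so test the deletion in the exact screen medium, with and without filtered spent medium, at 2, 5 and 10 mM isovalerate and pH 7.

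Meanwhile, isolate colonies from the enriched pool, retest them on isovalerate, and sequence three to five good growers alongside the parent. Rebuild recurring changes in the deletion strain. If the pool is gone, plate 100 million to a billion deletion cells from several independent cultures on isovalerate, allow up to two weeks, and sequence what grows.

The fallback is a new transposon screen in the deletion background, though an activator would probably need a gain-of-function mutation.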